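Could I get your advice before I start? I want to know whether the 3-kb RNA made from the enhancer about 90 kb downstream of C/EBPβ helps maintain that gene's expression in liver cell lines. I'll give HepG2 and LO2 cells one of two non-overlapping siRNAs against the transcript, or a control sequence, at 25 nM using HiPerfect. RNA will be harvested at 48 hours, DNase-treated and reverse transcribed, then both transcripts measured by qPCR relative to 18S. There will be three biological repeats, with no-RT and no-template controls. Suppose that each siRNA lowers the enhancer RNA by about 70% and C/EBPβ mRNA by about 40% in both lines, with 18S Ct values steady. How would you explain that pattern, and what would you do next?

Two unrelated siRNA sequences are unlikely to share an off-target effect, and steady 18S argues against a normalisation artefact. Could they be suppressing neighbouring genes too? siRNAs act mainly by cleaving complementary RNA, so silencing that spreads across 90 kb is unlikely. If neighbours fell because they also depend on this transcript, C/EBPβ would still depend on it, and you aren't claiming it is the only target. A 40% fall after 70% knockdown is reasonable for one regulatory input among several. Next I'd confirm the drop by western blot, then measure nascent C/EBPβ RNA to see whether transcription falls. Your pattern would indicate that the enhancer RNA helps maintain C/EBPβ expression in both lines.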